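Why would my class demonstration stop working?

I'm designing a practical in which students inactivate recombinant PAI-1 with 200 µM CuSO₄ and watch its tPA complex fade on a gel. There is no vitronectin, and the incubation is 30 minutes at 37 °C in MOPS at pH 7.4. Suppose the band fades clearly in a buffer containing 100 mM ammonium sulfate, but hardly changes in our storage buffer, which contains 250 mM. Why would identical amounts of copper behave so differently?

High ammonium sulfate suppresses copper inactivation of free PAI-1. Between those two buffers, the dose that halves activity shifts from roughly 150 µM to more than 1 mM. Your 200 µM sits above one midpoint and far below the other.

Nobody has established why. The salt may stabilise the protein, weaken binding at an inactivating site, or lower free copper by supplying ammonia, which binds Cu(II). Your gel can't distinguish these, so present them to the class as possibilities. Copper does still bind tightly to PAI-1 in cold, high-salt buffer, but that N-terminal site doesn't drive inactivation.

For the practical, use 50 mM MOPS and 100 mM ammonium sulfate, counting the salt in the protein aliquot. Restore pH 7.4 with NaOH after adding copper, and give everyone the same incubation time. Students should compare against an incubated copper-free tube, since about a quarter of the activity goes anyway.

If you will be diluting a high-salt stock on the day, rehearse that step, because immediate recovery isn't established. Then issue only the 100 mM buffer for the challenge.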